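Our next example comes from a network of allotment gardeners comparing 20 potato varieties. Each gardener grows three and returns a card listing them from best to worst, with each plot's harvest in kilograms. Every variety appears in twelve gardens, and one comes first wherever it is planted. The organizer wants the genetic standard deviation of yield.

Fit the kilograms directly by REML, with yield = mean + garden + variety + error and variety random. Then take the square root of the variety variance.

With ranks alone, that unbeaten potato would worry us. When genetic SD is around twice residual SD or more and replicates are few, habitual winners and losers get huge variances and almost no weight, so the spread is underestimated. But these cards record harvests, which tell us how far ahead the winner is. It counts fully, and the ordinary analysis stands.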